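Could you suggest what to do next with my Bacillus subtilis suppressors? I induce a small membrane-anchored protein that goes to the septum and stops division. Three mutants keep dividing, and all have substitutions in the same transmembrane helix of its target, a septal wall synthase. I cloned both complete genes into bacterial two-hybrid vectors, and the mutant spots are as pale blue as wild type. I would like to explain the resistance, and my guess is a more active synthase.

The usual approach takes equal blue as equal binding, but full-length proteins can give unchanged colour even when septal recruitment is essentially gone. Test recruitment before pursuing activity.

Start by rebuilding each substitution at the native locus, leaving no wild-type synthase to attract inhibitor. Image fluorescent inhibitor with a separate division marker and count the fraction of marked rings containing it. Diffuse inhibitor beside intact rings means failed recruitment, provided a blot shows intact fusion at similar levels.

Next, use truncations and domain swaps to find a stable segment that reaches the septum alone, even if it inhibits nothing. If you find one, repeat your two-hybrid with it against all four synthases, keeping full-length inhibitor alongside. Confirm by co-immunoprecipitation from Bacillus, normalizing recovery to wild type across biological replicates.

Finally, measure cells without inhibitor, since hyperactive division mutants are typically short. Lost localization, weaker segment binding and normal length support impaired recruitment. Persistent recruitment or short cells would justify investigating activation or tolerance. How often full-length assays mislead is unknown, so let your images guide you.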